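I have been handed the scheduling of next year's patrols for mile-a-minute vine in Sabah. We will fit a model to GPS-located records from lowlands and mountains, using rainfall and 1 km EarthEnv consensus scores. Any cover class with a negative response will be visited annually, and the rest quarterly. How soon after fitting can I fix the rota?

Misplaced records would be most people's concern, but GPS errors are tiny beside these cells.

What bothers me is that the rule treats a low number as having one meaning. If something else can lower it, cases with that something get misjudged. A heat-set protein gel can test soft, probably from trapped air, and be wrongly assigned a weak network.

My equivalent of air is disagreement between the underlying maps. If the vine occurs where they conflict, it can appear to avoid forest, grass and crops together, and I would cut patrols in places it actually occupies.

The rota must wait for one more analysis. These values mix cover with agreement, so negative responses almost everywhere may signal classification uncertainty. I will tabulate response directions, then map each pixel's maximum across all land classes, without open water. If suitable sites have lower maxima than the background, I will keep quarterly visits, assuming neither avoidance nor edge habitat until crews have described the vegetation.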